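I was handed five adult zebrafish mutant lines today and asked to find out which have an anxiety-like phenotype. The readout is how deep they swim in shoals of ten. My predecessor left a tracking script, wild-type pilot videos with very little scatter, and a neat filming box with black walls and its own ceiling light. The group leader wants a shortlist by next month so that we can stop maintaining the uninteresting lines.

That box is also a shelter. A line that hugs the bottom in an open room could look normal inside it, and tidy wild-type videos cannot reassure me, since wild types may behave alike either way. I'll film every line both boxed and uncovered mid-room, using the same tank and fresh shoals. I'll score all three thirds, as enclosure can also reveal surface-dwelling, and compare mutant minus wild-type differences between settings. The evidence covers only one gene family, but I won't drop a line until both settings exclude a meaningful effect.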